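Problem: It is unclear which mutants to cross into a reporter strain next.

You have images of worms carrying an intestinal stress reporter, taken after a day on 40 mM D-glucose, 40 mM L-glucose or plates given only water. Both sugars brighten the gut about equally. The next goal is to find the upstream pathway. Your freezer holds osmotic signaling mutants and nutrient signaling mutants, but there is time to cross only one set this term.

Likely cause: The images cannot yet support either choice. It is tempting to pick the osmotic mutants because a sugar that worms do not metabolize gave the full response. However, L-glucose is just as much a reducing sugar as D-glucose, and it can have biological effects beyond drawing water. You could spend the term on the wrong pathway.

Remedy: Before crossing anything, rerun the assay with equimolar sorbitol, which adds solute without glucose's reactivity.

1. Make parallel sets of water (W), sorbitol (S), L-glucose (L) and D-glucose (D) plates. A 10 mL plate takes 400 µL of 1 M stock to reach about 40 mM, or the same volume of water. Allow a day of drying before seeding.
2. Add L4 animals and image after 24 hours, which limits developmental differences.
3. Break down the mean increase as D − W = (S − W) + (L − S) + (D − L), putting a confidence interval on each term. If effects add, these represent osmolarity, shared nonosmotic activity and activity unique to D-glucose.
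4. Compare each glucose directly against sorbitol. Finding no significant change on sorbitol is insufficient.
5. Confirm all four conditions on killed food, since living bacteria can use both sorbitol and D-glucose.

Decision: If sorbitol brightens the gut as much as the glucoses do, start with the osmotic mutants. If it stays near baseline and both glucoses clearly exceed it, look for a response to glucose that does not require its breakdown. Nutrient signaling mutants are then reasonable candidates, although these controls identify no pathway. If only D-glucose acts on repetition, consider metabolism or stereospecific sensing.

If the problem persists: Sorbitol is only assumed to deliver a comparable osmotic load, so check an unclear result with a chemically unrelated osmolyte. Do not borrow the answer from another reporter, because L-glucose affects some readouts and leaves others alone.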